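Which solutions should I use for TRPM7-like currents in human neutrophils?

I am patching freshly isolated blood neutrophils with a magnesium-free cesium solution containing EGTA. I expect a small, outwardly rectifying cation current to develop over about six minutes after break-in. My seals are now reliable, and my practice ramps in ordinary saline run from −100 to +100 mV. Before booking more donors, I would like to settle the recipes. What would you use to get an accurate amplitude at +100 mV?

Most people would first swap chloride for gluconate, make the bath a little hypertonic and leave out drugs for fear of side effects. Here you also need an anion channel blocker. Dialysis itself turns on the neutrophil's "swelling-activated" LRRC8A current, even while the cell shrinks, and gluconate is about a sixth as permeant as chloride. What remains rectifies outward and develops over minutes, just like your target.

1. Put 100 µM NPPB in every bath, starting before break-in. DCPIB at 10–20 µM is another option. Skip tamoxifen, which acts slowly and then makes cells leaky.
2. Find out whether the drug affects your cation current before committing to it. Amphotericin perforated patch is best for this if you can evoke your current there, because the anion current stays essentially absent. It will not deliver your EGTA or wash out magnesium, though, and the NADPH oxidase may switch on.
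3. Use gluconate for most of the chloride inside and outside. Don't count on aspartate or methanesulfonate being cleaner.
4. Hold internal ionic strength around 150 mM, using I = ½Σcz² with each ion's concentration c and valence z. Never trade salt for sugar, as low ionic strength can enlarge the contaminant severalfold.
5. Add 100 µM free Zn²⁺ against proton current, checking its effect on your target too. It will not stop the anion current. Raise total zinc and calcium to cover binding by gluconate.
6. Watch pilot cells for the full recording. Be suspicious of a growing component that jumps on instantly with voltage steps, has no tails and sags above about +90 mV. A lack of sag does not clear it.
7. Finish by replacing bath gluconate with chloride at constant free divalents, correcting junction potentials. Extra outward current means incomplete block.

The evidence for needing NPPB in gluconate is qualitative, so use those pilots to judge your own residual.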